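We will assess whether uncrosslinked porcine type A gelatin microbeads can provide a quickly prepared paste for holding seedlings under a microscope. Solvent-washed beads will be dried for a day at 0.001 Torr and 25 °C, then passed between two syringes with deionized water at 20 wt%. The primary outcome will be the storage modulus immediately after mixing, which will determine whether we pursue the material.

The drying step will be amended before any data are collected. Even unheated, high vacuum makes these beads wet several times more slowly, which delays gelation and could lead us to reject a suitable paste. Beads already dried that way will soak for an hour before mixing, after which their stiffness is comparable to that of soaked air-dried beads. Those samples will be reported separately. Because the paste is intended for immediate use, the primary analysis will include only beads air-dried for 24 hours at 25 °C and about 25% relative humidity.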